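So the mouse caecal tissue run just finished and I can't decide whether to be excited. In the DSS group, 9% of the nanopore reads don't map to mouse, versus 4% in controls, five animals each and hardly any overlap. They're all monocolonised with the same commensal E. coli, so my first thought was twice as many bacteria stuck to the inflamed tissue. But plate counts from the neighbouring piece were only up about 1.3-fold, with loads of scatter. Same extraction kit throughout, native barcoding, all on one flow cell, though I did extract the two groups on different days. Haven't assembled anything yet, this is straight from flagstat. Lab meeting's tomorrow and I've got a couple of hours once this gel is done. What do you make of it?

I'd hold the excitement, because unmapped doesn't mean bacterial. My bet is more short or poor reads in the DSS samples, from tissue damage, DSS carryover or extraction day.

After the gel:

1. Compare mapped and unmapped read lengths and quality per barcode, then filter identically, say Q10 and 1 kb.
2. Map to mouse and E. coli together with minimap2 -ax map-ont, keeping primary alignments with MAPQ of at least 20.
3. Plot E. coli bases per mouse base for each animal beside its CFU, and BLAST some leftovers.

If the gap vanishes, it was probably technical. If it survives, you have relatively more E. coli DNA, possibly including dead cells. Present it as preliminary and confounded with extraction day, and propose qPCR on fresh, mixed-batch extractions, with a spike-in because DSS inhibits PCR.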